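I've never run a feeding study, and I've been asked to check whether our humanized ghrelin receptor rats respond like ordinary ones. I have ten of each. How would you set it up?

I'd run a crossover comparing vehicle with three ghrelin doses, because a less sensitive receptor can still respond fully to a large dose. Use rat acylated ghrelin, since that is what the human receptor encounters in these animals, at about 10, 30 and 100 µg/kg intraperitoneally in 1 mL/kg saline. Pilot these in your ordinary rats first, and shift the series so that it starts near the smallest dose that reliably increases feeding.

Match the groups for age and sex, ideally using littermates. House them singly for a week, record baseline intake and weight, and give three practice saline injections, since stress suppresses feeding.

Test freely fed rats two or three hours after lights on, when they normally eat little. Inject, supply weighed chow, and reweigh it at one, two and four hours, including crumbs caught on paper underneath. Give every rat all four treatments in balanced order, three days apart, blind to genotype. Thaw a fresh ghrelin aliquot each time and keep it on ice, as it readily loses its essential acyl group.

Make two-hour intake your primary outcome, and fit a mixed model with genotype, dose, their interaction and body weight, with rat as a random effect. Ten per group will reveal only fairly large differences, so report confidence intervals.

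A deficit confined to lower doses suggests reduced sensitivity. If both groups respond maximally at every dose, go lower before calling them alike. If the controls barely eat, check the peptide and try a higher dose. If only the humanized rats respond poorly, try ibutamoren, since normal sensitivity to that would suggest a problem specific to ghrelin.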